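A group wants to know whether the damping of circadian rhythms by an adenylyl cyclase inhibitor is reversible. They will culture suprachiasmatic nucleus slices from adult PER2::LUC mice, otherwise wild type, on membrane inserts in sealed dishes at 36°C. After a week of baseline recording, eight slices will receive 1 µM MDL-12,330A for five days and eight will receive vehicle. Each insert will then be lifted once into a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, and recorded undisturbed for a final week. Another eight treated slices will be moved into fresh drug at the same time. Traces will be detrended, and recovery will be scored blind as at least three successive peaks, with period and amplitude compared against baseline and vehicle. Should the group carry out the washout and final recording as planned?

Light from these slices depends on luciferin, oxygen and living cells as well as on PER2, so a fading trace need not mean a weakened clock. After twelve days in a sealed dish, new medium could brighten a slice simply by feeding it. However, the vehicle slices age and are transferred on the same schedule, and brightness alone will not meet a criterion of three successive peaks. A single surge after handling would fail it too.

A medium change can also resynchronise cells that have drifted apart, producing several real peaks that owe nothing to drug removal. That would worry me if washout were the only transfer after treatment. Here, eight treated slices receive the same lift, temperature disturbance and fresh medium with the inhibitor still present. If they stay damped while the washout slices recover, I can attribute the difference to withdrawal. If both groups rebound, the design will expose that as well.

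Is one transfer enough to remove the drug? An insert should carry over only tens of microlitres, which 1.2 mL would dilute to a few tens of nanomolar. The compound is lipophilic, so tissue and membrane may retain more than that estimate suggests, and its inhibition may outlast the free drug. But the starting concentration is low, the old dish is left behind, and a tiny slice has a week to equilibrate with a large volume. Persistent damping would mean no recovery under this washout, without proving permanent damage. Repeated rinses would add handling without settling that distinction.

I also see enough time and replication for a clear answer. Adult suprachiasmatic slices with an intact clock can oscillate for weeks, and seven days allows three peaks even after a slow start. Blind scoring limits wishful interpretation, while comparison with baseline and vehicle separates partial from full recovery.

I cannot promise that the rhythms will return, but I am fairly confident that this design would detect their return and attribute it correctly. The group should carry out the washout and final recording as planned.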